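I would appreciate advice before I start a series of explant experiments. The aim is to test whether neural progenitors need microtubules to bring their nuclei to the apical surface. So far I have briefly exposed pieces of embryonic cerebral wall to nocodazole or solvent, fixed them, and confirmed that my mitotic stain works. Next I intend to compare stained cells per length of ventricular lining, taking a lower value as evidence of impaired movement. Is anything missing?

You need one more measurement, which is how much the lining lengthens during treatment. As microtubules disassemble, the wall tends to thin and spread. Expect something like 1.2–1.3 times the original apical length, enough to cut your readout by a fifth with no migration defect at all. This has not been consistent across labs, so verify it under your own mounting conditions.

**At the bench,** photograph every piece immediately before dosing and again before fixing. Choose landmarks you can recognize both times, and record wall thickness as a second sign of spreading.

**At the computer,** measure along the curved lining between those landmarks. Divide the fold change in drug by the fold change in solvent, and call the result s. Multiply each treated density by s before testing it against controls.

**In the write-up,** present both densities together with s and its uncertainty. A shortfall that persists is consistent with your hypothesis. To quantify blocked arrivals, add live imaging, since delayed exit from mitosis can push fixed counts the other way.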